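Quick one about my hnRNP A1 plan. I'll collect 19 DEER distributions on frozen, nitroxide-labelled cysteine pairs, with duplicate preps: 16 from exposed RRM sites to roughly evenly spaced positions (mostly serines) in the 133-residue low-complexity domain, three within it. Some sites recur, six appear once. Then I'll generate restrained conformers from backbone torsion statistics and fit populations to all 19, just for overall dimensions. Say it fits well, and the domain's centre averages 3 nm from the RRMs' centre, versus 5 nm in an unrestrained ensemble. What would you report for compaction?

Nineteen distributions can't determine roughly 260 backbone torsions, but overall dimensions don't require that. Chain connectivity ties neighbouring residues together, so 16 distributions to evenly spaced sites constrain the domain's average position well, and different pairs should give much the same answer. A label might perturb its surroundings, but a 2 nm shift would need a shared bias across many sites, which is unlikely with exposed RRM positions, mostly serine replacements and a good joint fit.

I'd report that, in your frozen samples, the domain is compacted towards the RRMs, with a mean centre-to-centre distance of about 3 nm versus 5 nm unrestrained, roughly 40% closer.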